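Anyone testing bacterial secretions on human cells would naturally assume that the broth they come in is just background. But MRS broth, at a concentration that bile duct cells tolerate, can poison a bronchial line. We don't know which ingredient does it. Borrow the dose, and you blame the bacteria for the broth's work.

Now consider flies. You can silence their smell neurons by warming them to turn on a blocking protein. Turn it up high and the axons deteriorate, so you may mistake injury for the effect of silence. What connects these cases is that something brought in to serve the experiment has exceeded what the cells can bear.

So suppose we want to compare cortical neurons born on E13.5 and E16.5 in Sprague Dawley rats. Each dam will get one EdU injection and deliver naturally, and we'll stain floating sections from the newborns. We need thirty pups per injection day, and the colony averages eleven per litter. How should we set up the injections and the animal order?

Notice that our marker stays inside growing tissue for days. The more we give and the longer we wait, the more opportunity it has to do harm. EdU is our broth, and the embryos are our cultures. If some die, eleven per litter is an overestimate, and we run out of pups. And whereas the fly researcher can shorten the exposure, we must wait for birth. That leaves the dose.

No analogy will give you the number, so here it is. In rats, one injection above about 25 mg/kg can reduce litter size, probably by injuring cells as they divide. Between 10 and 25, litters change little and neurons label clearly. Start at 25, budget near eleven with a margin for variation, and order in batches. If staining is faint, improve detection first. If litters are small and staining is bright, head toward 10 before you add dams.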